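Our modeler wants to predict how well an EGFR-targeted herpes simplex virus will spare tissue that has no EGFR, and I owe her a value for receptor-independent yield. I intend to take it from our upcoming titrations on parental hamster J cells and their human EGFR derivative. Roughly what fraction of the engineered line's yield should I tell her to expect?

I expect untreated parental cells to give on the order of one hundredth of the engineered yield, but that is the wrong input for her model. Cetuximab reduces this residual to background, and its likely source is entry through hamster EGFR. Passing it along would count a blockable signal as receptor-independent and understate selectivity.

So I need untreated, cetuximab and isotype wells for each line. Both antibodies go in at 83 µg/mL, from 1 hour before the 1.5-hour exposure until 24 hours after it. I will also stain the parental cells for EGFR. A fall with cetuximab but not isotype marks the signal as specific.

Could I give her the blocked engineered value instead? That requires a complete block, since a little escape could exceed the whole parental residual. Inhibition must level off as I add cetuximab, near the yield of a control bearing an irrelevant antibody. Yield also need not scale with entry, so I will label the value as yield.

I will tell her to expect something near assay background, and send the figure once those controls pass.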